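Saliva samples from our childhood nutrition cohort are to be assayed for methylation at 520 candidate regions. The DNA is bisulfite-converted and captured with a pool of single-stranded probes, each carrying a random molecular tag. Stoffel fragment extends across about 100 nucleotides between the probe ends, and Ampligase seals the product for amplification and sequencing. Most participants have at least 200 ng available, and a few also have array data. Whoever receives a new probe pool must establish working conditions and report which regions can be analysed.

The critical setting is the dNTP concentration. Begin at 5–50 nM, and do not raise it on the strength of the polymerase's Km. Correct circles compete with empty and chimeric products, and more nucleotide can lower the share that carries an insert.

1. **Review the probes.** Prefer arms near 28 nucleotides with little GC and few CpGs. Substitute other regions for CpG-dense ones where possible, as these capture poorly.
2. **Use 100 ng of DNA and 25 pM of each probe.** With a tenth of that DNA, few regions reach useful depth.
3. **Denature and hybridize.** Allow an hour at 54 °C and another at 50 °C so that both arms can bind.
4. **Add preheated fill mix.** The final 25 µL contains 50 nM dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. The enzyme and additive amounts are workable but not optimized. Nucleotides will not run out, since genome copies × targets × gap length is under 3 fmol and even 5 nM provides 125 fmol.
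5. **Fill for 16 hours at 50 °C.** Cutting this to two hours can roughly halve the insert fraction, and running at 60 °C can cost more.
6. **Test the complete pool before using cohort samples.** Pair 5, 50 and 500 nM dNTPs with both 50 and 53 °C. Support for these settings is thin and other groups have had mixed outcomes, so confirm them here.
7. **Sequence all six reactions.** Concentration readings also count empty circles. Sort reads into inserts, empties (less than five bases between arms) and unrelated sequence, and look for arms from two different probes.
8. **Select on inserts, then breadth.** From the conditions with high insert fractions, keep the one that covers the most regions.
9. **Merge reads sharing a tag and compare with the arrays.** PCR duplicates distort methylation estimates.
10. **List the regions reaching 20 reads.** Plan on about half of an unbalanced pool, with some probes failing entirely. Consider multiplex amplicon sequencing for indispensable regions or scarce samples.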